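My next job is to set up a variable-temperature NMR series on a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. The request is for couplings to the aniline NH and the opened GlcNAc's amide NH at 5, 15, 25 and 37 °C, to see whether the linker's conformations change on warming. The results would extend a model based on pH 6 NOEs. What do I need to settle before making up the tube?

A rushed series could report a shrinking splitting as a conformational change when exchange is merely merging the lines. I need the best starting conditions for both protons. My reflex would be pH 6, to preserve the amide, but for this compound at 5 °C the pair is best measured at pH 9.4.

So I will anchor the series there, with 1 mM sugar in 95% H2O/5% D2O, no added buffer, and 1D spectra without presaturation.

The warmer points need more care. Heating accelerates exchange, and it is unsettled whether 9.4 stays best above 5 °C. At each higher temperature I will begin at 9.4, compare with pH 6, 8 and 10, and accept a coupling only from a resolved multiplet. If the amide blurs, I will record its coupling as unmeasurable. The pH 9.4 tube will still give me the aniline NH shift at all four temperatures.

Before joining data from different pH values, including the NOEs, I will check that the carbon-bound proton shifts match at the same temperature. The first spectrum will be at pH 9.4 and 5 °C.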